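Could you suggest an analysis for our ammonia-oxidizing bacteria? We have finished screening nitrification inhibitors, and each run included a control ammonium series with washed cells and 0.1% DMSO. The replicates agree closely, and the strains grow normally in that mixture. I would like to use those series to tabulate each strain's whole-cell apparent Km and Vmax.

Take the table's values from solvent-free curves. Even with normal growth, 0.1% DMSO can depress both parameters by about a tenth to a third, apparently more in Nitrosospira multiformis than in Nitrosomonas europaea. Reports are mixed, so test your strains.

Split four independent washed cultures per strain between plain medium and DMSO, and run saturating curves side by side. For each parameter, calculate paired log ratios and exponentiate mean ± t × SD/√n. Reuse the screen controls only if both 95% intervals fall within a tolerance chosen beforehand.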